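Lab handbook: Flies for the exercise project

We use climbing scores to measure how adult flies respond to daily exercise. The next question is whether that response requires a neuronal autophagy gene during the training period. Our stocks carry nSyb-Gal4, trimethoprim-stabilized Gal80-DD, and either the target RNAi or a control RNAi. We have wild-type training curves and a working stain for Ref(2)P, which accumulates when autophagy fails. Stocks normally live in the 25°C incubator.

Raise these crosses at 18°C as well as on trimethoprim. With the drug alone at 25°C, nSyb-Gal4 remains partly active, and a poor training response could reflect a badly developed nervous system.

1. Make 1 mM trimethoprim food by vortexing in 0.29 g/L of solid at 50°C. Thorough mixing evens out the dose. Store it covered at 4°C for no more than a week.
2. Keep both crosses on this food at 18°C from egg laying through pupation. This step matters most, probably because cooler flies have less Gal4 activity for Gal80 to restrain. Book about three weeks of incubator space.
3. Put newly emerged adults on plain food at 25°C to release repression.
4. Before any training, record day-1 climbing in at least five cohorts of 10–15 males per genotype and exercise group, then repeat weekly. Stop if the knockdown starts below the control, since this suggests early RNAi activity however well the pupae eclosed.
5. Stain Ref(2)P in larval brains from four conditions: 18°C and 25°C, each with and without drug. Follow with day-1 and older adult brains. The knockdown's own defect can appear when a reporter shows nothing. Do not substitute whole-head qPCR, in which non-neuronal tissue dilutes the effect.
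6. Immunostain a Gal4 reporter on days 1 and 7, because a normal training response tells us little if expression never switched on.
7. Give trained, untrained and control-RNAi flies identical rearing histories. Temperature changes affect thermal and circadian responses, and trimethoprim can alter gut microbes.

Complete these checks on a small batch first, as the schedule has had little testing across RNAi lines. Some autophagy-marker buildup may remain on day 1 even with both measures. Record it, and do not claim that development was entirely free of knockdown.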